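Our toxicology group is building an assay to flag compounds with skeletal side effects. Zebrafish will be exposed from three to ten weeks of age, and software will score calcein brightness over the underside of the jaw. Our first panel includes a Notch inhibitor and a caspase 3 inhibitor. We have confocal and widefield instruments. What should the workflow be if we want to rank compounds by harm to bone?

An image like yours forms when calcein binds bone mineral and also leaks into the dead cap cells of breeding tubercles. These keratinized skin spikes develop from about four weeks, as a disc and a row on either side of the jaw. Inhibiting Notch or caspase 3 during development reduces them, so your software could flag both compounds even if bone were unharmed. Controls will fluctuate too, because shedding removes cap staining within a day and recovery takes 7–14 days. No blank image corrects for that.

Build the assay around removing skin from the score.

1. Position anesthetized fish belly up and chart the tubercles, whatever the sex, under reflected light and fluorescence. Add a lateral view, and repeat at each imaging session.
2. Before and after staining, scan from the surface into the dentary at constant confocal settings and about one Airy unit. Include reflection to find the surface.
3. Inspect orthogonal slices for hollow cones overlying bone, and draw the boundary for each stack. Do not let an intensity threshold decide what is bone.
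4. Discard the epidermis, then project. Score a landmark-defined region, ideally clear of tubercles because they may block light.
5. Use F = (mean bone − mean background) / mean fluorescent reference, and rank compounds by F after staining minus F before, relative to vehicle controls.

If throughput forces you to use widefield, remove all sites where tubercles were ever seen, including dark ones. Extend the exclusion past their glow and sample background beyond it.

Keep a separate tubercle score and note any spawning. Be suspicious when bone scores move with it, fall on just one side or recover within two weeks. This workflow follows from anatomy and the size of the error is unmeasured, so pilot it with and without masking, examine dye location in cryosections and confirm hits by micro-CT.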